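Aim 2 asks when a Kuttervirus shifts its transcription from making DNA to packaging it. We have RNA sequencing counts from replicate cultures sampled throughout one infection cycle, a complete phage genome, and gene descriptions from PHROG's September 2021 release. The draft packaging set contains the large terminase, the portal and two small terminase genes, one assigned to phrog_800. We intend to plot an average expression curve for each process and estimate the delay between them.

The natural first move is to group genes by their labels and average. However, a strong family match does not validate the family's name, and one misplaced replication-related gene could make this small packaging set appear to switch on too early. We will therefore settle the sets before calculating curves.

We will flag duplicated roles, inspect neighboring genes, and search every protein profile against pdb70, considering hits with probability above 80%, E-value below 1e-3 and coverage beyond one small domain.

The second small terminase is the priority. In Kuttervirus, phrog_800 is remote from the adjacent terminase pair, accompanies nucleotide metabolism genes, and matches deoxynucleoside kinase structures. If our genome agrees, we will move it to the DNA synthesis set as a putative deoxynucleoside kinase, regardless of its family score. We will document the original label, release and evidence, check the arrangement in relatives, and retain the small subunit beside the large one for packaging.

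Genes with conflicting evidence will be left out of both sets. Because the kinase's activity and timing are inferred, we will report the delay with and without it.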